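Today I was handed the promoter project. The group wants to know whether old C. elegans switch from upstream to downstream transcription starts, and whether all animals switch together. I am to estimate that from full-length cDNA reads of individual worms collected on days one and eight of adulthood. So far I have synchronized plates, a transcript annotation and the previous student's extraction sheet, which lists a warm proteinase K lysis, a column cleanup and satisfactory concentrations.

I need intact 5′ ends, since broken transcripts could pass for downstream starts. Those concentrations cannot reassure me, because warm digestion in worm lysis buffer can fragment RNA while leaving the amount unchanged. Shearing afterward would come too late. I will drop the incubation, bead-mill each intact worm immediately in RLT with 1% beta-mercaptoethanol, and then column-purify, which should cost little or no yield. One worm is too small for a dependable integrity score, so I will first check pools of both ages by capillary electrophoresis and later inspect each animal's gene-body coverage.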